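Can a signal rise without any increase in the thing it is supposed to measure? Virologists estimate HIV particle release from the structural protein Gag in culture fluid. A drug that keeps Gag off membranes can raise that reading while particle release collapses, probably because soluble Gag escapes and the antibody counts it too. Any assay that pools several contributions can mislead in this way.

Users of our mass sensor often bring questions like this one.

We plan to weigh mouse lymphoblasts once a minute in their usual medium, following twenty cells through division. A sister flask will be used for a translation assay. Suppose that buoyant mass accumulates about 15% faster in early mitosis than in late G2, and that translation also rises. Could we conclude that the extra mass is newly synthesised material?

You could not yet. Our sensor, like the antibody, accepts contributions indiscriminately. New macromolecules correspond to the particles, and the counterpart of soluble Gag is probably solute, possibly ions, taken up as mitotic cells swell. Very little is needed to steepen a short trace, so you risk overstating biosynthesis. Two rising measurements do not show that one explains the other.

Particles can be spun down and measured separately, but a living cell must be weighed whole, so you need to suppress the other contribution. Book runs with vehicle and with the swelling inhibitor EIPA. Start at 10 µM, added one to four hours before mitosis and maintained throughout. Verify that swelling is blocked while G2 growth persists, and repeat your translation assay with and without EIPA. If the acceleration vanishes with translation unchanged, call it swelling-associated. If it survives, increased biosynthesis becomes more plausible.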